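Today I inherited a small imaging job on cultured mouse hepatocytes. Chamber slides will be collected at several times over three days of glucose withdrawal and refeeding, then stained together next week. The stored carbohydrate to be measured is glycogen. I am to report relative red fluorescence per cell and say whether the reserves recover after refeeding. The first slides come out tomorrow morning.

Most people would reach for alcohol to fix and hold these slides, and I need only check that the reason for doing so applies. I know it backfires with Toxoplasma cysts, where cold methanol fixation and storage give weaker periodic acid–Schiff fluorescence than paraformaldehyde followed by refrigerated buffer. Those cysts can wait in buffer because their amylopectin granules are insoluble. My cells contain glycogen, which can leach into water while they wait. Alcohol has a real job here, so I will use it as usual.

1. At each collection, I will drain the medium, rinse very briefly and fix immediately in cold absolute ethanol.
2. I will keep the slides in ethanol in sealed jars, handling every time point alike.
3. I will use spare slides to choose a Schiff dilution and staining time that separate fed from starved cells without overwhelming the camera.
4. On staining day, I will digest one fed slide with diastase and incubate its partner in buffer alone. The signal lost specifically to the enzyme will tell me how much is due to glycogen.
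5. I will rehydrate the experimental slides briefly, oxidize them and the controls in 0.5% periodic acid for 5 minutes, and rinse. All will then receive Schiff reagent in the dark under the chosen conditions, followed by identical washing and mounting.
6. I will set one red-channel exposure below saturation on the brightest slide and photograph random fields at every time point.
7. I will outline the cells, subtract background from each cell's mean intensity, and summarize the values for each independent culture.

If the digestible signal falls during withdrawal and climbs after refeeding, I will report that the glycogen stores recover. The ethanol jars can be filled this afternoon.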